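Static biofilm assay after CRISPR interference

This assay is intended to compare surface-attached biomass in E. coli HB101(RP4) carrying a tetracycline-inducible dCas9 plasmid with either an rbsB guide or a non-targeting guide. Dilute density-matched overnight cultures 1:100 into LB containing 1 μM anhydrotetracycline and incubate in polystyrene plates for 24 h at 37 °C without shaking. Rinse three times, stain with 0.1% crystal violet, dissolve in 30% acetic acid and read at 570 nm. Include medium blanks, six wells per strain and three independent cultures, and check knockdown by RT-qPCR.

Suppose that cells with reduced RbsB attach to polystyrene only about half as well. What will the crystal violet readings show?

Crystal violet stains whatever biomass survives the rinses, so we need to ask whether anything besides attachment would separate our two strains, or hide a difference between them.

Let's take growth first. Anhydrotetracycline at 1 μM is roughly 0.4 to 0.5 μg/ml. That is a generous inducing dose, but it is a much weaker translation inhibitor than tetracycline and should have little effect on growth here. Producing dCas9 can be a burden, and inducing RP4's own tetracycline efflux pump may add a little more. However, both strains carry RP4, receive the inducer and make dCas9, so those costs are shared. To mimic or erase a twofold effect, we would need a large guide-specific growth difference. Reduced ribose uptake is unlikely to cause one in LB, where cells live mainly on amino acids and peptides, and 24 hours allows slightly slower cultures to catch up. Reading culture turbidity before rinsing would reveal an exception.

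Then we have the signal range. HB101 alone is a modest biofilm former, and if the control barely exceeded the blank, we couldn't see a halving. But conjugative plasmids such as RP4 tend to promote attachment, so we can reasonably expect a measurable signal. The medium blanks remove dye retained by the plastic, and acetic acid releases the cell-bound dye for a roughly proportional reading. Any very dark samples can be diluted.

We should therefore see visibly weaker staining with the rbsB guide, and a blank-corrected absorbance at 570 nm of roughly half the non-targeting value. As an illustration, a corrected control reading of 0.6 would correspond to about 0.3. The ratio needn't be exactly 0.5, because attached cells also grow and detach over 24 hours, but with knockdown confirmed, we can read the decrease as reduced surface-attached biomass.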